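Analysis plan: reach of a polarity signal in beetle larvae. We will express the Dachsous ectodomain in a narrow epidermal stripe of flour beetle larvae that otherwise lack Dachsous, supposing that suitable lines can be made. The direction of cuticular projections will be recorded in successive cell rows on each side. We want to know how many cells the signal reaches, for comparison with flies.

The farthest altered row could overstate the reach. In mutant Drosophila larval skin, rows two cells from a source shift weakly even when the binding partner is absent, probably nonspecifically. Beetles may differ, so we will check for the same effect.

We will raise Dachsous-lacking and Fat-lacking larvae on matched backgrounds, each with the driver alone and with driver plus the same construct. Distances will come from cell outlines. A blinded scorer will calculate, per row and larva, anterior-pointing minus posterior-pointing projections, divided by all projections, including sideways ones.

After confirming that adjacent rows show no clear repolarisation without Fat, we will estimate each row's excess:

(Dachsous-lacking with construct − its baseline) − (Fat-lacking with construct − its baseline).

Confidence intervals will be calculated across larvae. This subtraction assumes that nonspecific effects are additive and similar in both mutants, whose starting patterns may differ.

A distant row will qualify only if its excess is clear and follows the direction in which the intervening row turns. We will report the unbroken run of qualifying cells, counted from the stripe, as the reach.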